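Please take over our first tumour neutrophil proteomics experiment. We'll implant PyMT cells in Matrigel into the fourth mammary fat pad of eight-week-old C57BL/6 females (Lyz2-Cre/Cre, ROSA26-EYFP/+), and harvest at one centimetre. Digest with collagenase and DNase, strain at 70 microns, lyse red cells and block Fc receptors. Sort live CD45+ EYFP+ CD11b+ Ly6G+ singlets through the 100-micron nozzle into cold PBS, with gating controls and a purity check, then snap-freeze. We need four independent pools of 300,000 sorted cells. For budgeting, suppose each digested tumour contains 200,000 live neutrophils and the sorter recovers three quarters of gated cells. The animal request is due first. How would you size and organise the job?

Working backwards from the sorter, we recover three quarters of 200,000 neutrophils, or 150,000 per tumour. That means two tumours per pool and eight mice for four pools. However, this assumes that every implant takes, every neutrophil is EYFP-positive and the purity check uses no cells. A failed implant or a purity check costs us a little, but the labelled fraction multiplies the yield of every mouse. Do we have a value for it in the tissue we are sorting? Lyz2-Cre marks most neutrophils in healthy blood and spleen, but nothing in the plan measures it within these tumours.

First principles take us no further, and two Cre copies might even seem reassuring. The few experimental data on this point, however, indicate that only around a fifth of mammary tumour neutrophils may be EYFP-positive, homozygotes included, while lung cells label much better. Nobody is sure why, and findings are mixed across labs, so we must check our own model. With that fraction we would recover 30,000 cells per tumour. A pair would give just 60,000, and reaching 300,000 would take ten mice.

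We should request forty experimental mice, in four separate pools of ten, plus a pilot of three reporter mice and one Cre-negative control, all bearing tumours. We harvest the pilot at one centimetre and measure EYFP among neutrophils gated by surface markers alone, with blood and lung alongside to show that the reporter works. We then resize the pools from the tumour result before implanting the main cohort, and digest, sort and freeze as you describe.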